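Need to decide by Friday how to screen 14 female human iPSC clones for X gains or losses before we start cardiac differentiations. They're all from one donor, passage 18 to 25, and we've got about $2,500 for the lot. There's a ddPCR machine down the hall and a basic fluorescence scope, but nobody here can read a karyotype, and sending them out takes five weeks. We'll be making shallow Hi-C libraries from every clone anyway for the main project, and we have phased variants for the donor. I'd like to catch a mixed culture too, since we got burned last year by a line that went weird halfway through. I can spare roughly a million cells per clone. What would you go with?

I'd screen all 14 by ddPCR now, then use the Hi-C you're already making as the second check. The ddPCR takes a few days and should fit within your budget.

Extract DNA from about half a million cells and freeze the rest. Run one Xp and one Xq assay outside the pseudoautosomal regions, each duplexed with a reference such as RPP30, in triplicate with 20 to 50 ng of digested DNA per well. Include normal female and male DNA, plus a 90:10 mix to test your sensitivity. Pass clones at about 1.9 to 2.1 copies, and repeat borderline ones. Expect to catch mixtures of roughly 10 to 20% or more.

In the Hi-C, compare unbalanced X coverage and haplotype ratios across clones, aiming for 5 to 10 million pairs each. That adds partial changes, loss of one X with duplication of the other, and autosomal gains. Use interchromosomal pairs for the whole-X ratios, since pairs within a chromosome can overcount the inactive X and mimic a mixed culture. Whether that happens in human iPSCs is uncertain, so keep ddPCR as the main screen and trust it if the two disagree slightly.

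Both methods average over cells, so for a doubtful clone, score 200 nuclei by X centromere FISH. Counting spots needs no karyotyping skill, just suitable filters and an oil objective.

Bank cells at the tested passage and retest every five to ten passages, since a small abnormal population can take over later.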